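An expectation built on one class of things makes the next class seem more like it than it is. Two items in my reading show this.

Cell biologists who expect mouse serum to behave like human serum overrate how much cholesterol one transporter exports into it, possibly because its preferred recipient particle is scarcer. They need to test each serum with the transporter induced and uninduced.

Microbiologists who borrow chromosome copying speeds can mistake one inserted gene for a duplication. Their slow grower probably copies slowly too, leaving extra copies of early-copied regions. Unmodified cells reveal the true baseline.

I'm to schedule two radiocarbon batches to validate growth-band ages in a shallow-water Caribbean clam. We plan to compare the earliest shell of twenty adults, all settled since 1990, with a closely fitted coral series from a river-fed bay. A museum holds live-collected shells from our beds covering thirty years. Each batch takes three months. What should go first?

My schedule also leans on a figure from another species. The coral corresponds to the human serum and the borrowed speed, though only the logic is shared. Such a coral can read above local fish otoliths despite the river, so that matching cores imply ages about two years too low. For clams that is only a suspicion, but I could end up endorsing counts that miss bands.

The first batch must therefore measure the offset, whose sign the bay can't tell me. With fish I'd use edges of archived adult otoliths, so here I'll use the last-formed margins of 25 to 30 museum shells, spread across beds and decades. I'll date each to the middle of its growth period and compare the fitted slope and level with the coral's. The adults' earliest shell goes second, to be judged against that local line.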